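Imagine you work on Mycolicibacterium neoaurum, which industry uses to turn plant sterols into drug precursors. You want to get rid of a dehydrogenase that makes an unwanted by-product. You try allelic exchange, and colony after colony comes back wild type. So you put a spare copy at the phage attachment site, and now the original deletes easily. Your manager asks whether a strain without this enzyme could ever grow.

It might, because you haven't yet taken the spare away. A perfectly viable mutant can go missing during recombination, competition or sucrose selection. So transform your deleted strain with an empty, differently marked vector for that same site, and run the gene-carrying version alongside. Select only the new marker, look for loss of the old one, and confirm that the gene is gone. If only the gene-carrying version swaps in, you have good evidence of essentiality under those conditions. If both swap in readily, you've just made your knockout.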